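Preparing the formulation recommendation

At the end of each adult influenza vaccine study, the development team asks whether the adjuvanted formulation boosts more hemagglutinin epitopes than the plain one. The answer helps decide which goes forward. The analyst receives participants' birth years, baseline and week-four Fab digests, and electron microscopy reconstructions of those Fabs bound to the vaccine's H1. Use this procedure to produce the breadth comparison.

Counting only the supplied maps could make a formulation that recalls older antibodies look narrow, because their Fabs may detach from the vaccine H1 before imaging.

1. Choose older H1 strains by birth year, since recalled Fabs may hold these better.
2. Map both visits on each antigen separately in both arms, so existing immunity is not scored as boosting.
3. Count each site that appeared or increased on any antigen once per person, then compare arms.
4. Verify added sites by paired-serum competition, because this approach has little direct evidence behind it.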